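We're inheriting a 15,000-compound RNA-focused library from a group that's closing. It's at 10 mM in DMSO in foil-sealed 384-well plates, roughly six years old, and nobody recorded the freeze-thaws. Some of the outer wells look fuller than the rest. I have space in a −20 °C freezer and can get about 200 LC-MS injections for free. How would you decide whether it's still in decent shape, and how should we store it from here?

It's probably usable, and I'd let the LC-MS decide. The fuller outer wells have most likely absorbed water, which dilutes compounds and encourages precipitation and hydrolysis. Get the plate maps and any original QC before the group disperses, then divide the injections roughly like this:

- Use 120 on random wells across the collection to estimate the overall pass rate.
- Use 50 on swollen wells and interior partners from the same plates.
- Keep 30 for blanks, repeats and fresh standards of a few compounds, since a pure well can still be dilute.

Count the right mass with at least 80 to 85% UV purity as a pass. If about 80% of the random set passes, screen it. If failures cluster by edge, plate or scaffold, flag or drop those groups. Below about 60%, I'd salvage only the good subsets, and in between I'd use it if screening is cheap. Always confirm hits from fresh powder.

Your −20 °C freezer is fine provided it doesn't auto-defrost. Thaw plates sealed, spin them and check for precipitate. In that same session, take the QC samples and make two or three working copies, ideally in dry air. Reseal with fresh foil, bag with desiccant and log thaws, aiming for ten or fewer. Always let plates reach room temperature before opening.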